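A specimen's own optical properties can change during an experiment, and the instrument records that change as though it came from the reporter.

In brain imaging through a mouse's cleared skull, running can produce a rapid brightening unrelated to calcium, possibly because constricting vessels let more light through. It resembles neural activation, but appears even in mice whose fluorescent protein cannot sense calcium.

In drug testing, some plant flavonols add red light to macrophages harbouring red fluorescent parasites, probably because the cells hold on to glowing compound. Higher doses add more, so the drug looks weaker than it is. Uninfected cells need checking at each dose.

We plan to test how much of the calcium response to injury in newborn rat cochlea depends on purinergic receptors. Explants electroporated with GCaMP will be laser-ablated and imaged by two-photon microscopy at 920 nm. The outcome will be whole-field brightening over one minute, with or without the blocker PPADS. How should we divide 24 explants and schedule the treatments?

A whole-field measurement pools reporter and tissue. If the intervention affects both, more replicates only make the mixture more precise.

| | Brain | Macrophages | Explant |
|---|---|---|---|
| Intervention | Running | Flavonol | Lesion and PPADS |
| False reading | Activation | Survival | Calcium rise and blockade |
| Control lacks | Calcium sensitivity | Parasites | GCaMP |

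In mice, damaged cochlear epithelium can brighten without indicator, probably because ATP shrinks supporting cells. This lasts about a minute and is reduced by PPADS, so neither duration nor drug sensitivity demonstrates calcium. The same should be suspected in rats until checked.

Reserve several explants, perhaps half, for mock electroporation, since the signal is intermittent. Match age, turn, depth, power, gain and lesion size. In both groups, ablate before and during PPADS within each explant, using fresh sites, and include drug-free pairs to control for order. Claim an effect on calcium only if the fall in ΔF in expressing cells clearly exceeds that in indicator-negative tissue.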